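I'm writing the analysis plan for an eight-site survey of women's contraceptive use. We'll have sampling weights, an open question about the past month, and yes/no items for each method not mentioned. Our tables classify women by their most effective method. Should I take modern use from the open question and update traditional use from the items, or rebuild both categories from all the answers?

Best answer: Your first option corrects one category while assuming that the other was complete. Free recall can leave gaps anywhere, including things so routine or private that people pass over them, and a one-sided correction then distorts the balance.

A woman who confirms an implant only when asked would be filed as a nonuser, or as a traditional user if she also reports withdrawal. Modern prevalence would come out too low.

Rebuild both. For reasons still uncertain, naming methods can bring out substantial modern use, as much as doubling implants and injectables at some sites. With your coding, expect the modern gain to exceed the traditional one. Other groups have had mixed results, so check each method at each site.

Before and after the items, calculate weighted shares for modern only, traditional only, both and neither. The modern gain is the change in "modern only" plus the change in "both". Your traditional gain is the change in "traditional only". Also report it with the change in "both" added, since counting every method can close or reverse the gap.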